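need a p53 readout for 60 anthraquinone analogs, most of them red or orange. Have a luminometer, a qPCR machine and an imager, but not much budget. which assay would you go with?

I'd use a p53 luciferase reporter, then confirm hits by qPCR in cells with and without p53. Many anthraquinones fluoresce, which complicates imaging, whereas luminescence needs no excitation light. They can still absorb some emitted light, so wash them off before lysis.

Borrow a stable reporter in a p53 wild-type line such as U2OS or HCT116, or transfect PG13-luc in bulk. Seed about 10,000 cells per well in white 96-well plates and treat the next day at 1, 5 and 25 µM for 16 to 24 hours, keeping DMSO at or below 0.5%. In duplicate, that's about six plates. Include vehicle, 10 µM nutlin-3 and 10 µM etoposide on each. A basic flash luciferase reagent keeps costs down. Check cell coverage by brightfield on a clear sister plate, since toxicity can hide activation and these colours can interfere with MTT.

To spot interference cheaply, add each compound to lysate from nutlin-treated reporter cells. A drop in signal means quenching or luciferase inhibition. Keep compounds that score only at lower doses, because intercalators often suppress transcription at higher ones.

Take the best ten or so into SYBR qPCR for CDKN1A, MDM2 and two reference genes, in matched wild-type and p53-null cells. Intercalators that destabilise nucleosomes, including doxorubicin, can activate an integrated reporter without p53, and target genes may rise too. This may not hold for your analogs or cells, so check which hits lose induction in the nulls. Etoposide, which damages DNA without evicting histones, should work only in the wild type.

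If you can't get a reporter, qPCR on all 60 at one tolerated dose is a workable alternative, though more laborious. I'd only choose p53 immunofluorescence if you already have the antibody and compound-only wells are dark in your chosen channel.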